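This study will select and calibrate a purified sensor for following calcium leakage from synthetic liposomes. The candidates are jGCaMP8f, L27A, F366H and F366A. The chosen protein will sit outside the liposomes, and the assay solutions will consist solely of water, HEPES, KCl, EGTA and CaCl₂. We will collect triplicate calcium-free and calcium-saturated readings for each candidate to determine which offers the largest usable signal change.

The comparison buffer must represent the solution in which the sensor will work. This becomes a problem when purified sensors are screened for use in cells, which contain magnesium. At 2 mM, that ion brightens calcium-free jGCaMP8f and takes away about three quarters of its range, while taking much less from F366H and F366A. A screen lacking it can then undersell those mutants.

Our leakage assay contains no magnesium, so ordinary magnesium-free measurements describe exactly the conditions of use. Adding it would make the calibration less accurate.

We will prepare the proteins at a matched 1 μM in assay buffer, at the assay's pH and temperature. Each will be read in EGTA and again after saturating CaCl₂, with pH kept constant. Dynamic range will be the blank-subtracted saturated reading divided by the blank-subtracted calcium-free reading. We will report its mean and scatter together with saturated brightness.

We will select the sensor with the widest range among those bright enough for our detector, and calibrate it in the same magnesium-free buffer.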